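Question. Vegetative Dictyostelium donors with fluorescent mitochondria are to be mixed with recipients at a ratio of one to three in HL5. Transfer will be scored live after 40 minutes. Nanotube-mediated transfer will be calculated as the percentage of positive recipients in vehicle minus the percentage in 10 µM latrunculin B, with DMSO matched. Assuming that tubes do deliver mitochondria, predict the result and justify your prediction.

Model answer. A subtraction isolates a pathway only if the subtracted sample lacks it. Here that absence is inferred from a drug's action on a single constituent. Such an inference is unsafe whenever the assembly might be sustained by other constituents, and if treatment encourages the assembly, the difference can even change sign.

The constituent in this experiment is F-actin. Although latrunculins often remove mammalian nanotubes, Dictyostelium has approximately 25-fold more in 10 µM latrunculin B, and mitochondria occur inside them. Microtubules, seen within the tubes after treatment, may sustain them. To the extent that these tubes deliver their contents, the calculated value will be too low, and it could be negative. Its size cannot be predicted from tube counts alone. An investigator could thus reject a route that really operates.

Full marks require the correction. Disrupting F-actin does not guarantee a tube-free sample in this organism, and tubes arise in 5 µM latrunculin A as well. The subtracted sample should receive 50 µM cytochalasin D, under which none are detectable even if latrunculin B is also added. Retain latrunculin B alone to prove that tubes can be seen, and include the mixture to prove suppression, examining about 1,000 live cells per arm. Then calculate vehicle minus cytochalasin D. That difference should be positive if the assumption holds, but may include effects on engulfment and movement, so confirm the route by filming mitochondria crossing tubes.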